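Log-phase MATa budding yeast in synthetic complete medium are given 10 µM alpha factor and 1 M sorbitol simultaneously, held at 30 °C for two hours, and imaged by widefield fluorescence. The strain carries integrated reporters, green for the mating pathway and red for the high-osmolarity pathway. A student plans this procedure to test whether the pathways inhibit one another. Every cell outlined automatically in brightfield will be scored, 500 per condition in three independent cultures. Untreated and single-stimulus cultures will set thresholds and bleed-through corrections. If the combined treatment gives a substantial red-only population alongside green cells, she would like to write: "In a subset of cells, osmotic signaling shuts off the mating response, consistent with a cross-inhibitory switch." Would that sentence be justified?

The sentence requires that red-only cells be alive, capable of responding to pheromone, and prevented from doing so by osmotic signaling.

Bleed-through and background are addressed by the untreated and single-stimulus cultures. Scoring 500 cells in each of three cultures is ample to detect a substantial population. Pheromone degradation is an unlikely explanation at 10 µM, and green neighbors would show that active pheromone had reached the field.

The next issue is what gets counted. Brightfield segmentation outlines dead cells as well as living ones. Dead or dying yeast can autofluoresce strongly, and a cell that made the red reporter before failing could also lack green. Either could be scored as red-only. Sorbitol should protect against pheromone-induced lysis, but that does not establish viability under simultaneous osmotic shock and pheromone treatment. Single-stimulus thresholds cannot correct for damage specific to the combination.

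Living cells present a further ambiguity. In an asynchronous culture, cells past Start respond poorly to pheromone until they return to G1. With pheromone alone, two hours allows most to do so. However, 1 M sorbitol temporarily slows both the cell cycle and protein synthesis, and the green protein still needs time to accumulate and mature. Late cells could therefore be red but not yet green, while cells initially in G1 are already green. This would produce the proposed pattern specifically in the combined treatment, without any switch between the pathways.

Finally, a switch predicts mutually exclusive responses. If the green cells are also red, both pathways have operated in the same cells, and a single endpoint cannot show that either was shut off in the others.

The sentence would therefore not be justified. The result would show only that some outlined cells have red signal without detectable green at two hours. The student should follow individual cells by time-lapse beyond two hours, recording budding and both reporters, and finish with a spectrally distinct viability stain. Cross-inhibition becomes a reasonable interpretation if living red cells remain non-green well after reaching G1.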